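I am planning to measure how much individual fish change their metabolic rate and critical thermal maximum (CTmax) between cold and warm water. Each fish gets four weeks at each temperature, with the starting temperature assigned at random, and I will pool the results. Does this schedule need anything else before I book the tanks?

Your pooled result could understate CTmax plasticity and overstate metabolic plasticity. Warm acclimation and testing can leave CTmax about 1°C high, and metabolism low, after a month of cold. No reverse effect is apparent, so mixing orders only halves the bias.

Run everyone cold first, with constant-temperature controls for drift. Otherwise, allow six to eight weeks for cold acclimation after warmth, estimate the order difference at each temperature, and compare individuals within orders. This untested advice rests on killifish alone, so confirm that cold values level off in similarly treated spare fish.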